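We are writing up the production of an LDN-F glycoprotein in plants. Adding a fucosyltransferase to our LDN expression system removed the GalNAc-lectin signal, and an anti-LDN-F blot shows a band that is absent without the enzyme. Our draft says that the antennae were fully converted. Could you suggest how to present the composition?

For now, write that LDN-F is present and little accessible unfucosylated LDN remains, and give no ratio. A minor motif can produce a clear band, and the lectin cannot tell masked GalNAc from absent GalNAc. Hybrid FucT9a, for example, abolishes binding while making limited LDN-F and considerable fucosylated terminal GlcNAc. Schistosome FucTD and FucTE suppress binding while making predominantly LDN-F without that by-product. Because this pattern rests on one protein in one plant species, your claim needs its own data.

Treat your product and the no-enzyme control with PNGase A, then attach anthranilic acid to the released glycans. Digest half of each sample with a mixture of β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, and acquire negative-mode mass spectra of both halves. No antennae should remain in the digested control.

Above all, keep the resistant products apart. With a xylosylated, fucosylated core, m/z 1860 represents one LDN-F antenna, whereas 1657 represents fucosylated GlcNAc. Tabulate each product's intensity divided by the digest's total glycan intensity, call the values semiquantitative, and verify that they fit the blot. If fucosylated GlcNAc appears, tell readers that it could contribute to binding by fucose-recognizing receptors.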